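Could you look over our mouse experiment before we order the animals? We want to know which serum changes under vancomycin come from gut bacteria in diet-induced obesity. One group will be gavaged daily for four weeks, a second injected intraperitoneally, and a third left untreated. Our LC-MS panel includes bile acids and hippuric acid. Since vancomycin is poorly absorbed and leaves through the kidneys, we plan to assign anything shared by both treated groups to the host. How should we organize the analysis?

Verify that injection spares the gut before assigning shared changes to the host. Mainly renal clearance still allows some drug to reach the intestine, possibly in bile. In rats, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid, so your rule could discard the very changes you want. That evidence is thin and indirect, and mice need their own check.

Add a vehicle group for each route, and measure fecal vancomycin and community composition in both treated groups and their controls. Sample on days 7, 14 and 28 with consistent fasting and timing. Size groups from pilot variance, because bile acids vary enormously.

Calculate log10(value / concurrent untreated median), fit treatment and day as fixed effects and mouse as a random effect, and contrast each arm with its vehicle. Cluster the t-values of responsive metabolites. If injection groups with gavage and several secondary bile acids fall repeatedly, abandon it as your host baseline, even if taurine-conjugated primary bile acids stay flat.

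Finally, check kidney injury markers before interpreting hippuric acid, since vancomycin can be nephrotoxic.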